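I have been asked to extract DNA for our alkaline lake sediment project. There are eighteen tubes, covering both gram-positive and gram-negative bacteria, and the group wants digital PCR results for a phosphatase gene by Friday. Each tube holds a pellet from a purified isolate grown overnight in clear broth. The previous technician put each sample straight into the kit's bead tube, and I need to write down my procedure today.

These counts come from breaking cells open, purifying the released DNA and amplifying a target, so anything that captures DNA in the bead tube lowers the answer. With sediment, I would worry about the grains. Even at an ordinary kit load they can cost more DNA than their attached cells provide, possibly through adsorption or by shielding cells. I would then wash the cells off and use whole-cell spikes to compare lysis with and without solids. That needs checking for each material, since solids can help in soil or compost and findings vary between labs.

These pellets, though, are isolates grown in clear broth. The sediment was left behind when the colonies were purified, and there are no grains to remove. Washing and a slow spin would only take time and throw away some cells.

I will follow the existing routine. I will resuspend each pellet in lysis buffer, bead-beat all of it and purify as the kit directs, alongside an extraction blank. Then I will dilute the DNA into the instrument's range and run the assay.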